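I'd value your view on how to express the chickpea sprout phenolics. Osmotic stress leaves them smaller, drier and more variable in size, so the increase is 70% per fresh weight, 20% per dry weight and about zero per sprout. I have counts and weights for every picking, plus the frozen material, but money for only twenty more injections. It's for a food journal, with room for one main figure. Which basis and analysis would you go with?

I'd use dry weight as the primary basis and show the other two alongside it. Together they suggest that stress concentrates phenolics through lower water content and reduced growth, with no detectable gain per sprout.

1. Make one figure with three panels: per dry weight, per fresh weight and per sprout. Show individual replicates with means and 95% confidence intervals, and give moisture and dry mass per sprout in the text.

2. Treat each independent jar or tray as the replicate. Analyse log values, with treatment, picking and their interaction in the model and jar as a random effect if sampled repeatedly, and report percentage changes. The per sprout interval shows how large a gain you can exclude.

3. If you picked sprouts as they became ready, check whether stress increased the late share of dry mass. Early and late sprouts may differ chemically at the same visible stage, which could contribute to your 20%. That's uncertain for chickpea, so compare treatments within pickings and recalculate using the control's shares.

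4. Spend injections only if you lack separate picking values or that interval is too wide, and have suitable material frozen. Unmixed early and late pickings from three jars each of control and stress would leave eight injections for standards and checks. Use 20 to 30 randomly chosen, weighed sprouts per sample to average out size.

Lead with fresh weight instead if your claim concerns a serving eaten fresh, and report the yield loss with it. Either way, write "higher concentration", since these data don't demonstrate increased synthesis.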